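Periodate treatment is meant to destroy a glycoprotein's sugars, providing a blank for binding assays. Certain sugars withstand it, however. On some mollusc blood proteins, a galactose-binding receptor actually binds more after treatment, possibly because surviving sugars are uncovered.

An "uncoupling" mutation is likewise meant to silence the β2 adrenergic receptor. Overexpressed, the mutant still produces a substantial calcium signal, probably because the cell amplifies what little function remains. Both intended blanks prove responsive under the conditions of the test.

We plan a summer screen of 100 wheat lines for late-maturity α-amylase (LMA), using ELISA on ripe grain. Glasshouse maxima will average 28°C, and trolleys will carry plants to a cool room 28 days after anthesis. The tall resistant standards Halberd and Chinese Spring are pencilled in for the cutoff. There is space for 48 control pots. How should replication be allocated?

Replication helps only if the blank is really blank. Here the untested label is "resistant", awarded without chilling, and the shock may reveal a response much as overexpression does, though no shared mechanism is implied. Spending most pots on those standards could give a precise but inflated cutoff that clears susceptible wheat.

Their resistance, at LMA-1 on chromosome 7B, can give way after a summer shock. Warm growth, which by itself suppresses LMA in semi-dwarfs, can intensify the response to chilling and rearrange lines. Not every laboratory finds this, so the layout should test it.

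Divide the pots among six lines: Hartog and Janz, which ordinarily stay low after shock, the two tall standards, one susceptible tall and one susceptible semi-dwarf. Give each four shocked and four unshocked pots in every run. Repeat the run unless Hartog and Janz hold near their unshocked values, clearly below the shocked susceptibles. Use only their eight shocked pots for the cutoff, provisionally mean log optical density plus three standard deviations.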